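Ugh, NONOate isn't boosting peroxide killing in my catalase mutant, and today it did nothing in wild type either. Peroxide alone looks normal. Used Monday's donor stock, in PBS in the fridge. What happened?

Your donor stock has almost certainly run out of NO. NONOates decompose spontaneously at neutral pH, and the fridge only slows that down. At pH 7.4 and 37 °C, the half-life is about 2 minutes for DEA NONOate and 40 minutes for spermine NONOate. Losing the effect in wild type while peroxide still kills normally fits a spent stock.

For the next run:

1. Dissolve fresh powder in ice-cold 10 mM NaOH, where it is much more stable. Keep it on ice and use it that day. Make it about 100 times the working concentration, and give the controls the same amount of NaOH.
2. Dilute the old and new stocks to a nominal 100 µM in NaOH and read them near 250 nm in a quartz cuvette. Intact donor should give an absorbance of roughly 0.6 to 0.9, depending on the compound. A missing peak in Monday's stock settles it.
3. Add the donor directly to the cells at your usual time, without an intermediate dilution in PBS or medium, because release starts as soon as the pH drops.
4. Run wild type with no treatment, donor, peroxide and both before committing to a big experiment.

If the fresh stock also reads low, the powder has probably taken up moisture, so open a new vial, letting it warm to room temperature first. If it reads correctly but does nothing, check the pH after addition, since NaOH can push weakly buffered medium alkaline and slow release. Check that early if you use DETA NONOate, which is slow enough that much of it could survive a few days in the fridge.

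Don't write off the mutant until wild type responds in the same experiment. If it still shows no boost then, peroxide alone may already be killing it to near your detection limit, so lower the peroxide until it barely kills. Test the donor there at your usual dose, a quarter and a tenth. High NO boosts killing mainly by inhibiting catalase, but it also protects, so in the mutant it can cancel the boost that low NO gives by blocking respiration. For E. coli in LB at pH 8, start near 0.06 mM DEA NONOate with 0.5 mM peroxide, though the window may differ in your strain and medium.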